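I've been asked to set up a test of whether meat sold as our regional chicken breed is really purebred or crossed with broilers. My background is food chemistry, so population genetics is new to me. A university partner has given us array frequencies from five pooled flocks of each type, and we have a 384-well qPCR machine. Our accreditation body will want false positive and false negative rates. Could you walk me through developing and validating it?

I'd build a panel of 24 to 48 SNPs, run as KASP or TaqMan assays on your qPCR machine. Breeds share most alleles, so you score the markers together.

1. Define a positive, for example a broiler, first cross or first backcross (25% broiler on average). More distant crosses need more markers.

2. Shortlist about 96 SNPs across the chromosomes with large frequency differences, ideally above 0.6, consistent among flocks.

3. Genotype about 50 individual birds per type, covering the main breeders and broiler lines, and keep the best assays. Pools give approximate frequencies and hide variation among birds.

4. Estimate each bird's broiler ancestry with STRUCTURE or similar software. Ask your partner to simulate crosses from the individual genotypes, since pools can exaggerate breed differences and make error rates look too low. Then fix the cutoff, an inconclusive zone and a minimum call rate, say 90%.

5. Validate blind on new flocks and documented crosses. False positives are purebreds flagged, and false negatives are crosses passed, reported by cross type. Zero errors in 60 independent birds per class supports a rate below 5% with 95% confidence, while 1% takes about 300.

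6. Check reproducibility across days, operators and fresh, frozen and cooked meat, with blanks and all three genotypes as controls.

Test single pieces, since mixed mince can mimic a cross. Start sourcing known crosses now, and agree the design with your accreditation body before ordering.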